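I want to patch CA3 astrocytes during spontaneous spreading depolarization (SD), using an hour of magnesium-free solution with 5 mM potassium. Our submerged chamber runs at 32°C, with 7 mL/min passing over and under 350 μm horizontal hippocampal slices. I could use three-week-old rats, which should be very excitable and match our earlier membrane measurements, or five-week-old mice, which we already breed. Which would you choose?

Your options differ in species as well as age, and the experiment only works if the tissue starts the event itself. A plausible advantage on one trait, such as youth, can be swamped when you cross between organisms. Being easy to excite says little about what form the excitement will take, so you need the incidence of your exact event in each candidate.

For these two, the incidences are far apart. Submerged rat slices mostly produce seizure-like events, in about 75% of cases, and hardly ever SD. That holds at three weeks and with flow on both sides. A slice from the smaller mouse brain may preserve more of the network, but nobody has established that as the cause. With rats, you would probably hold good cells through repeated bursts and finish with no SD recordings to set beside your earlier measurements.

Choose the mice, because species and chamber govern SD here, and youth won't compensate. Expect it in roughly four slices out of five, provided that solution keeps running underneath. With flow over the top alone, plan on one in five. Put a DC field electrode near your cell in CA3, where SD usually begins, and allow the full hour, because the first event takes around 35 minutes. Confirm SD by a shift of about −3 mV and a wave of increased light transmission travelling at 3–4 mm/min.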